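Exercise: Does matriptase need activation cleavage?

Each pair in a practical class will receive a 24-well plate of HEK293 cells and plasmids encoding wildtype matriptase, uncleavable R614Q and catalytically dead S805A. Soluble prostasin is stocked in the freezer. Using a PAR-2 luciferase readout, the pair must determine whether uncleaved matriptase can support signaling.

Supply prostasin by cotransfection. In these cells the soluble protein stimulates wildtype but leaves R614Q silent, falsely suggesting that cleavage is essential. R614Q does signal with coexpressed active, membrane-anchored prostasin and HAI-1.

Per well, combine 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2 plasmids with 50 ng of serum response element firefly reporter and 20 ng of Renilla reporter. At unchanged HAI-1, run S805A, inactive S238A prostasin and each protease singly as negatives. Score a modest R614Q induction above these as function without activation cleavage.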